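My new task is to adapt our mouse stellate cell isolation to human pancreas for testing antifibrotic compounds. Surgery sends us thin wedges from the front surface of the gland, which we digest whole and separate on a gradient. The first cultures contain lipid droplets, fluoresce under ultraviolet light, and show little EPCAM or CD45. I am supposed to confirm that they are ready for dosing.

Those wedges include the mesothelial covering. In mice, mesothelium can co-purify in quantity while these same checks look fine. Whether human preparations behave likewise is uncertain, so I must look directly. At dosing age, I will measure MSLN and UPK1B against fibroblast DPT by qPCR and count GPM6A-positive cells among all nuclei, first confirming these markers on human sections. The mouse remedy, sorting on SCA1, is unavailable because SCA1 has no direct human ortholog. If mesothelium is appreciable, I will request interior tissue and retest before dosing anything.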